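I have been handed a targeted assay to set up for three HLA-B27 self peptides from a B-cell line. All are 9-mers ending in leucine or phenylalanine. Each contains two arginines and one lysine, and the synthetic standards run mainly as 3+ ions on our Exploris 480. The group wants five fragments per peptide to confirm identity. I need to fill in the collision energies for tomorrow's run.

The first thing I must do is compare each charge with the number of arginines, lysines and histidines, leaving out the N-terminal amine. When charge exceeds that number, a spare proton can promote backbone cleavage at very little energy. A short 3+ ion may then do best in the mid-teens, even when judged on its fifth strongest fragment.

Here, two arginines and a lysine make three, and the charge is three. Every proton has a basic side chain to hold it, so I have no reason to halve the energy. The hydrophobic C-termini do not change that, because basic residues count wherever they sit.

I will enter NCE 28, within the usual range of 26 to 30, for all three. I will inject the standards, check that each gives five coeluting fragments at least three residues long, and save reference spectra at that energy. If one proves too weak, a sweep might still help, since the count is only a guide. Otherwise the samples can go ahead with ordinary settings.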